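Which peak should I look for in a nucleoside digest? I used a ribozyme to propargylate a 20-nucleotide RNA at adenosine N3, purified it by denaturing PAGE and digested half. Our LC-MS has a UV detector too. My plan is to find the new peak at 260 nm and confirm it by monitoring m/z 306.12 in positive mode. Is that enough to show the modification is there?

Monitor m/z 296.13 as your main target. During denaturing gel purification, N3-propargyladenosine opens to a formamide (+56 Da) and then deformylates, so RNA that was +38 when crude ends up at +28. Methyl and allyl adducts convert only partly, but yours should convert essentially completely. The mechanism is inferred, so also extract 306.12 (intact) and 324.13 (formamide).

Don't count on UV, because the aminoimidazole product apparently absorbs weakly at 260 nm and can co-elute with guanosine. It remains clickable, so test your undigested half by copper-catalysed biotin azide labelling and a gel shift.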